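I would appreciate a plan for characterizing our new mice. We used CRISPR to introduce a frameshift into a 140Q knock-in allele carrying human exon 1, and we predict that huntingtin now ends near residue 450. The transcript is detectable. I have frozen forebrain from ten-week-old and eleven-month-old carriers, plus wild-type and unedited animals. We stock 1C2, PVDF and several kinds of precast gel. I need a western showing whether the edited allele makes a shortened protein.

A quick blot with those supplies could label an expressing allele as a null. At knock-in levels, 1C2 can miss short mutant huntingtin despite the expanded repeat, and PVDF can lose it. The most useful changes are to probe with mEM48, which detects soluble and aggregated forms, and to transfer onto nitrocellulose.

1. Check that the mEM48 epitope, just after the proline-rich region of human exon 1, is intact.
2. Use the ten-week tissue for soluble protein. Expect more of the older animals' signal to be aggregated.
3. Sonicate in RIPA with protease inhibitors, and load the whole lysate on a 4-20% Tris-glycine gel.
4. Include wild type, unedited knock-in, and an exon 1 transgenic lysate with close to 140 repeats. The transgenic signal will be much stronger, so leave a lane beside it empty.
5. Transfer everything to nitrocellulose, including the stacking region, where aggregates remain.
6. Begin with mEM48 at 1:50, and adjust against the positive and wild-type lysates, since stocks can vary in strength.
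7. Look near 50 kDa, level with the transgenic band. Alleles encoding much longer proteins can yield this same exon 1-sized species, and your predicted product may never appear. On Tris-acetate, the fragment can run near 100 kDa, so let the control guide you.
8. Require the band to be absent from wild type, because mouse IgG heavy chain also runs at 50 kDa. Edited mice should keep the small band while losing full-length mutant huntingtin and its ladder of larger fragments.
9. Define the truncation by sequencing, as band size cannot locate it.

Experience varies among laboratories, and the antibody and membrane comparisons each come from a single group. Before trusting a blank lane, run your carrier and control lysates with both antibodies on both membranes.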